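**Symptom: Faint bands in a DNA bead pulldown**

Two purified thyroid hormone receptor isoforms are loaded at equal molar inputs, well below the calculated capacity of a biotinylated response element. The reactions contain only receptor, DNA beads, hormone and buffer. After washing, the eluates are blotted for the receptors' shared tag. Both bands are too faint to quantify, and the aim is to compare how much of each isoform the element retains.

**Remedy:** Increase both inputs equally. Adding factor can backfire when the readout is a coactivator captured from nuclear extract, because that recovery may peak at a different dose for each isoform. These reactions contain no extract or coactivator, and the blot measures the receptor itself, whose binding should rise toward a plateau.

Keep the molar amounts matched and raise them until the bands are measurable, staying below saturation so that binding differences remain visible. Include beads carrying a mutated element to assess nonspecific sticking, and quantify both isoforms on one blot within its linear range.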